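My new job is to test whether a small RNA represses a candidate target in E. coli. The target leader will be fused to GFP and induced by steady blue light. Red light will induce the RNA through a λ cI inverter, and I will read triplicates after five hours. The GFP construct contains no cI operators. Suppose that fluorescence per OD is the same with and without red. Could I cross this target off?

I would be reading a null result from a switch that exchanges one regulator for another. Whenever induction removes an intermediate, the control may be under an influence of its own, and two real effects can add up to no difference.

Without red I have high cI, and with red I have the RNA. If each lowers GFP by a similar amount, the readings will match and I will discard a real target.

A cI inverter can suppress a circuit with no designed cI target precisely when its own output is off. The cause is unknown and I can't assume a size, so a flat result would leave the question open.

I will note the expected cI level beside each condition and add a strain with the same red sensor driving the RNA directly. There the RNA is made without red, so true repression should lower GFP in that condition. Output may be several times weaker, so I will also keep the inverter and delete the RNA gene. If red raises GFP in that strain, my flat result was probably hiding repression by the RNA.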